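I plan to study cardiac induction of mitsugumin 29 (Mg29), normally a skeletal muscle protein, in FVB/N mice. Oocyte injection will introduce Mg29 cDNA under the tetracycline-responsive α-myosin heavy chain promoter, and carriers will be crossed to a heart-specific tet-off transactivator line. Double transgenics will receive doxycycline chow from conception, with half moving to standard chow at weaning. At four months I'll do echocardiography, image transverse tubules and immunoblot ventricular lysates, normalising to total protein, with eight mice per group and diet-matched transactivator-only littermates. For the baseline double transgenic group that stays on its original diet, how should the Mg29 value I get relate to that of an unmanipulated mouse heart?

Let's start at the DNA. Injected transgenes usually integrate as multicopy arrays at a random site. Doxycycline reaches our pups through placenta, milk and then chow, keeping most transactivator off the promoter. Intake could dip around weaning, but protein from that brief lapse should be gone by four months.

Continuous leak matters more. Doxycycline cannot stop transcription driven by the promoter's basal activity or neighbouring enhancers. That message becomes Mg29, which enters membranes, accumulates in cells that barely divide, and reaches our blot provided we don't discard the membrane pellet.

How much would matter? Normal ventricle contains almost no Mg29. If induction gave, purely for illustration, a few hundred times normal, even 98% suppression would leave several times normal. Total-protein normalisation preserves that excess, and transactivator-only littermates cannot reproduce it because they lack the transgene.

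We should therefore expect the doxycycline group to read above unmanipulated heart, though well below the induced group. The size depends on the founder line, and a tight line could fall below detection. Before calling this group "off", we should blot it beside wild-type and Mg29-transgene-only hearts, with a skeletal muscle dilution series and a long exposure. We can then choose the tightest line or treat these mice as low expressers. If the wild-type band is undetectable, we should avoid reporting a fold change.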